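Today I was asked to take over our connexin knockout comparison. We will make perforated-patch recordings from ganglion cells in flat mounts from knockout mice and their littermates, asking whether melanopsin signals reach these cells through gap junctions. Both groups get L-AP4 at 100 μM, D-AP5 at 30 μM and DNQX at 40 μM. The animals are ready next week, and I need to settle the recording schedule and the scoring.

Most people would wash in the three drugs, call whatever remains melanopsin, and subtract one genotype from the other. I can't rely on that. This much DNQX can spare part of the OFF pathway, probably at GluK1 kainate receptors on OFF bipolar cells. Light would remove their residual excitation, holding my cell slightly hyperpolarized until offset, when it might burst. If that signal differed between genotypes, I could mistake it for relayed melanopsin input.

So my priority is ordering ACET, a selective GluK1 antagonist. I will compare genotypes with 1 μM present on top of the other drugs.

Each recording needs four stages: plain medium, L-AP4, D-AP5 and DNQX on top, and lastly ACET. I won't exempt cells that look purely ON, because their responses may reverse in L-AP4. Some retinas of each genotype will stay in stage three for the full duration, in case the earlier drugs simply need longer.

At every stage I'll use steps of about 15 seconds, covering 11 to 13.5 log photons/cm²/s. My score will be the voltage over the closing five seconds minus baseline, both traced along the floor beneath the spikes. Offset gets its own column. Shrunken transients won't count as proof of block.

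A negative score that hardly tracks brightness and mostly vanishes in ACET goes down as leakage. For melanopsin I want an ACET-resistant depolarization that appears around 12 log units, builds slowly, grows with intensity and takes many seconds to fade. Melanopsin staining and separate tracer fills will help establish its origin.

I may find no leak. It has been described in only one cell type, and other labs get mixed results. Still, quiet array recordings wouldn't reassure me, since pooled spikes can hide a small hyperpolarization. My own voltage traces on either side of ACET will have to decide.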